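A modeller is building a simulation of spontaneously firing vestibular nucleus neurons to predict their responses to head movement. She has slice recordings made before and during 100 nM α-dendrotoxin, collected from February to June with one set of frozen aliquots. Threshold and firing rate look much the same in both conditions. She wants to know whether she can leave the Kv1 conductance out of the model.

Start from what produces the measured threshold change. To a first approximation,

ΔT = bK + S + e.

Here K is the shift under full block of the toxin-sensitive channels, b is the fraction actually blocked, S is the rise caused by depolarization inactivating sodium channels, and e is noise. The model needs K.

Averaging cells shrinks only e. A mean near zero can therefore arise because K is small, because b is small, or because S cancels bK. Isolating K takes five steps.

1. Examine b first, since b = 0 erases any K. Even properly prepared frozen dendrotoxin may weaken within weeks. Plot each cell's effect against time since the stock was dissolved. A decline suggests decay, while a flat plot of uniformly old stock says little. The suggested four-week limit rests on one laboratory's experience, so a direct test outranks it.

2. Show that b is substantial. Perfuse the same batch through the same lines onto Purkinje cells, where spontaneous inhibitory currents should increase. Working leftovers support the earlier recordings. Failure cannot date the loss, so repeat old, unverified recordings with fresh, tested toxin.

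3. Minimize S. Block fast synaptic transmission to exclude effects on release, and measure spontaneous rate without injected current. Then inject steady current until the interspike voltage matches control, leaving ΔT ≈ bK + e. If the existing recordings lack this step, collect new ones.

4. Reduce e, because K may be only −1.5 to −4 mV. Average at least 50 peak-aligned spikes per condition and read threshold at dV/dt = 10 V/s.

5. Check what threshold misses. Apply increasing one-second steps and measure the maximum sustained rate over the last 200 ms. Inspect individual cells for opposing changes in spike width and interspike voltage.

Omitting the somatic conductance is justified only if the toxin was active and the confidence intervals exclude effects that matter to the simulation. Otherwise, its value remains undetermined.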